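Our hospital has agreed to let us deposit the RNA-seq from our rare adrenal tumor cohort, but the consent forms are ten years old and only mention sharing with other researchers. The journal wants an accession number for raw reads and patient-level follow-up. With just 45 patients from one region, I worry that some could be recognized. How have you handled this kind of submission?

I'd put both reads and follow-up under controlled access in EGA or dbGaP, which gives you an accession journals routinely accept. Your worry is justified: reads reveal genotypes, and a rare diagnosis plus region can identify someone.

First, get your ethics committee's written decision on whether the consent covers this, including overseas and commercial use. Start the access committee and data use agreement paperwork now, as it can take months.

Recode IDs, band ages, replace dates with intervals from diagnosis, and keep patient-level tables out of the supplement.

If the consent falls short, ask about a waiver or reconsent. Failing that, offer the editor aggregate results and a data availability statement explaining the restriction.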